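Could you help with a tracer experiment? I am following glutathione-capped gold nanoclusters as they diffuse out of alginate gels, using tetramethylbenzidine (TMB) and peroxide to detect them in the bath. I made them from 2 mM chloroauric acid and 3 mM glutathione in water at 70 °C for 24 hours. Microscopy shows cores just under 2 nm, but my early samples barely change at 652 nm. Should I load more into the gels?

Faint traces like yours arise when a small amount of gold is also a slow catalyst. Your mixture starts near pH 2, and clusters formed there have only about a thirtieth of the activity of those formed at pH 10. They are similar in size, so microscopy would not have warned you. Loading more would just spend gold on a poor tracer.

I would make a fresh 20 mL batch at your existing concentrations, including 280 µL of 1 M NaOH after the glutathione. Bring it to pH 10 while it is still unheated, then stir at 70 °C for your usual day. Wash it three times on 10 kDa filters before loading the gels.

Develop the bath samples at about pH 3 with TMB and 1 M peroxide, since the benefit of base belongs to the growth stage. This effect has not been widely replicated, so first dilute both tracers to matching gold concentrations and compare their initial slopes after subtracting a cluster-free blank. Then build a new standard curve in your bath solution.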